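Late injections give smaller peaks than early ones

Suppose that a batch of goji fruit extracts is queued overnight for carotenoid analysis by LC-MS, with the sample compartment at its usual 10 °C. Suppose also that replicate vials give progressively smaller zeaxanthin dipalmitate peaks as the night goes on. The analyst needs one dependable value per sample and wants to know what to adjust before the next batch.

Reporting these areas would understate the late samples and turn queue position into an apparent difference between fruits. Blaming degradation and keeping the vials cold would preserve the fault.

The cooling itself costs signal. In goji extracts, the response for this very apolar ester drops by around ten percent an hour at 10 °C and holds steady at 20 °C. Slow crystallization is the likely explanation, although sticking to the vial is possible.

1. Raise the compartment to 20 °C before loading. This is the essential correction.
2. Prepare fresh solutions in ethanol and methyl tert-butyl ether, 2:1 by volume. The ether greatly improves the ester's signal, but do not treat it as permission to chill.
3. Include a tenfold dilution in that solvent, in case the strongest peaks saturate the detector.
4. Address degradation separately. Amber vials and extraction with butylated hydroxytoluene are a workable guard, using 0.2% w/v in the first ethanol:hexane and 0.1% in the hexane that follows.

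Reject the ester values from the cold sequence and repeat the measurement in a batch that finishes within about a day.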